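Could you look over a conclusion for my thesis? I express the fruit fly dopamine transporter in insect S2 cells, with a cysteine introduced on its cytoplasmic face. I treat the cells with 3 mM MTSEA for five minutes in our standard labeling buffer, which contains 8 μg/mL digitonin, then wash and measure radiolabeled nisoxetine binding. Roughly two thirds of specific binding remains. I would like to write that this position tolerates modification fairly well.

The binding you lose depends on both how many transporters react and how much each is impaired. Your result could mean that all are mildly affected, or that a third are disabled and the rest untouched. MTSEA is called permeant, but even millimolar amounts may barely modify an inward-facing cysteine until the membrane is adequately opened.

Before writing that sentence, prepare cells at several digitonin concentrations, from none to above 25 μg/mL. At each, apply 1 μM to 5 mM MTSEA for five minutes, wash, and measure specific nisoxetine binding. Divide by the binding in cells given that detergent dose without MTSEA. Those controls also tell you whether enough binding survives to measure.

Work at the smallest dose beyond which inhibition stops growing, provided binding holds up, and check there that the parent transporter reacts much more slowly. Doses from mammalian cells may not carry over to S2 cells, so let your curves set the range. You can argue for tolerance only if residual binding levels off against both digitonin and MTSEA.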